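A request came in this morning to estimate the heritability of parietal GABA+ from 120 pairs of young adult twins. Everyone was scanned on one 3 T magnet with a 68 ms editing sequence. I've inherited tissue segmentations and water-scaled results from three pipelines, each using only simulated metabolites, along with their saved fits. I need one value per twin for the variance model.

The customary choice is whichever pipeline leaves least unexplained, but without a macromolecule term that can reward GABA for engulfing both macromolecules and the unrelated 3.2 ppm signal. My heritability would partly describe that contamination.

I'll view the averaged components and set aside pipelines where GABA spans 3.2 ppm or the baseline swells beneath 3.0 ppm. As an indirect accuracy check, I'll rank-correlate estimates with grey matter fraction, without tissue correction or bivariate outliers, and bootstrap whole pairs to compare pipelines. A clearly weaker positive relationship worries me more than an ugly residual.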